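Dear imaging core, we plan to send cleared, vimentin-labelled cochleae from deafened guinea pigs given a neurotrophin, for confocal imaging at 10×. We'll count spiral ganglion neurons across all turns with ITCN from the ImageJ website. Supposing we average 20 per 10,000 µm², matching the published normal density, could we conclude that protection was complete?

Your conclusion would rest on numbers from two separate analyses. When counting tools draw the line between object and background differently, equal outputs can conceal unequal populations, and that line isn't always shown to the user.

The normal value agrees with manual counting. Your ITCN, however, is the one of two versions that reportedly has its threshold locked at 0.0. It counts about 1.6 times what a person would, probably because it admits dim peaks. Your 20 would mean roughly 12 or 13, so you could be calling a loss of over a third complete protection.

Please look for a threshold field. If there is none, switch to the UC Santa Barbara version and count at 0.1. Failing that, multiply the whole-cochlea mean by about 0.63, check it against blind hand counts from every turn, and only then compare it with normal.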